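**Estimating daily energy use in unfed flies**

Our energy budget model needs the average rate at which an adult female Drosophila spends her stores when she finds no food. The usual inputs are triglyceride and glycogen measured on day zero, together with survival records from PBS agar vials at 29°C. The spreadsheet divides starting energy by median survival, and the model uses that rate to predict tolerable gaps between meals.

1. **Set aside the spreadsheet's rate.** It assumes that flies die empty. On PBS they can die days before reserves require, which inflates the calculated rate and shortens the predicted gaps.
2. **Prepare the holidic mineral base, which supports longer survival.** Autoclave 20 g agar in 850 mL water. At 60°C, add 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). From individual stocks add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Bring to one litre. Confirm these amounts against the published diet.
3. **Remeasure survival, allowing up to ten days.** No general correction factor exists. Count twice daily and renew vials on alternate days.
4. **Include PBS, water agar and pH-matched base without acetic acid.** Supporting evidence is sparse, and the acid contributes about 10 kcal/L.
5. **Assay both stores at intervals and near death.** Calculate the rate as (starting energy − remaining energy) ÷ elapsed days, so that unspent fuel is excluded.
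6. **Label predictions by medium, strain, sex and temperature.** They may not transfer to other conditions.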